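Unchanged protein binding after a methyl group is removed from DNA invites the verdict that the methyl is irrelevant. It may still matter in the native complex, with the altered complex probably rearranging to make up the lost energy.

A mutant fragment of the protein Alix can likewise seem to bind its partner Gag normally, although one of its two contacts has gone. Both tests give the familiar answer from a different molecular arrangement.

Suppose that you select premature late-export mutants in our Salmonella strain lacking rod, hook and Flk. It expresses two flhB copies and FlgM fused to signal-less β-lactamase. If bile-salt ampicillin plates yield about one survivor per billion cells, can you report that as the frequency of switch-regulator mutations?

Here again one contribution is removed, and the readout accepts any replacement. Common flhB mutants are the lost contact, and resistance is the binding that persists. The resemblance is only logical, since each colony has its own mutation, but it warns that your figure would overstate regulator mutations.

Around half the colonies can be secY (prl) mutants, whose Sec channel accepts the unchanged reporter. Truly flagellar ones can have partly defective pores, enabling FliK to trigger switching without measuring anything. Classify them before reporting.

1. Delete fliP in each isolate. If resistance persists, examine secY and check for flgA signal-peptide fusions.
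2. In the other original isolates, separately delete fliK and restore flk. Either should block pore mutants.
3. Sequence fliQ, fliP and fliR in these candidates, and report each class separately.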